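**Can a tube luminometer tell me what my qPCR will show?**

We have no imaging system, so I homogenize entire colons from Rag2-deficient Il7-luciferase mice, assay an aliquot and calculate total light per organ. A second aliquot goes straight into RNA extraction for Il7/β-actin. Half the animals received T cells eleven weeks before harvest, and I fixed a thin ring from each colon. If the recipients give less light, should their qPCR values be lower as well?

**Best answer:** Total light is a sum over all producing cells, whereas normalized qPCR is a ratio. Grinding the organ does not change that. Epithelium makes the Il7 and much of the β-actin, so losing epithelium cuts your luminometer total while largely canceling out of the ratio.

Your recipients could therefore give less light and higher qPCR values. Unused IL-7 expands the epithelium in lymphopenic mice, and it also appears to repress Il7 through the IL-7 receptor. By consuming it, T cells reverse the expansion and apparently ease the repression. Hypothetically, one third as many producers, each expressing 1.5 times as much, would give half the light but up to 1.5 times the normalized mRNA.

Use your fixed rings to count producers per crypt and score crypt height and Ki67. Divide the recipient-to-control light ratio by the corresponding producer ratio. The result should point the same way as qPCR.

Not every lab sees this pattern, so let those counts decide. Also inspect the rings for colitis, because leukocyte RNA could hide a rise.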